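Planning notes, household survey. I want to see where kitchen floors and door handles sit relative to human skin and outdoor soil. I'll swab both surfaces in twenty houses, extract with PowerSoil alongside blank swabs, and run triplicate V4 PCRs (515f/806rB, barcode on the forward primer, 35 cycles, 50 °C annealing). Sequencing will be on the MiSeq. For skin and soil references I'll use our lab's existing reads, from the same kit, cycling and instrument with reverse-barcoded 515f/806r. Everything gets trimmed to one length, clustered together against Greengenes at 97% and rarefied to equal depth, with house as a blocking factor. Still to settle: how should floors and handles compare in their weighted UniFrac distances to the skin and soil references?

Handles should lie closer to skin than floors do, and floors closer to soil than handles do. Handles mainly receive bacteria from hands, such as Staphylococcus, Corynebacterium and Streptococcus. Floors collect tracked-in dirt, dust and food as well as shed skin, so they should be intermediate and more variable, and may still be nearer skin than soil.

Could the different primers in the reference runs shift that ordering? The 806rB change adds one degenerate position, mainly improving recovery of SAR11, an aquatic group of little relevance here. Moving the barcode leaves the V4 target unchanged. Any resulting bias should be small beside the difference between skin and soil, which involves large shifts in whole phyla and will dominate weighted UniFrac. Floors and handles also share the same primers and are measured against the same references, so a modest offset should not reverse their order.

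I'll use the existing reads, calculate each sample's mean distance to each reference set, and compare floor with handle within each house.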